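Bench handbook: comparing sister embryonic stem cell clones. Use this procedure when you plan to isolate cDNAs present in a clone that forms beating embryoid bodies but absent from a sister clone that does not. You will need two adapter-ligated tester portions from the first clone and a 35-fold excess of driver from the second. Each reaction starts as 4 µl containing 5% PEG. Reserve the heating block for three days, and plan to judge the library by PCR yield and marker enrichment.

1. Denature each portion with driver and anneal for 45 hours, because a long first step improves enrichment when step 3 follows.
2. Pool without denaturing, to preserve existing duplexes.
3. Add 2 µl of 55% PEG per 8 µl pooled, reaching 15%. Never skip this. At an unchanged 5%, stem cell subtractions with first steps over about 18 hours give no amplifiable library. The addition restores amplification and improves enrichment of driver-absent transcripts more than tenfold.
4. Anneal for 24 hours so hybrids with both adapters can form, then amplify.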